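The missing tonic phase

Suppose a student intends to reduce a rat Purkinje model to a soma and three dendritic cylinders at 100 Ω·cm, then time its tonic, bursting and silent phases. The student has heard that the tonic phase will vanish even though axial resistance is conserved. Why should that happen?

Collapse shortens the dendrites, and the likely explanation is that this binds the dendritic spike generator too tightly to the somatic one. Added dendritic load does not bring tonic firing back, whereas a long, thin, active coupling compartment with refitted potassium accumulation does. That repair changes more than length, however, so it does not prove the explanation. Greater axial resistance, rescaled channel densities or slower potassium buildup might be responsible.

The procedure is the same in any case. Place the coupler between the soma and the cylinders. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the ratio of old to new dendritic area, counting the coupler. The usual starting size, 400 µm long and 3 µm in diameter, applies to 250 Ω·cm and needs retuning here. Missing tonic firing calls for more length. Missing bursts call for a search in each direction, since both short and long dendrites can abolish bursting in neocortical pyramidal models.

The student should therefore tune a coupler against all three phases at 100 Ω·cm, then fit potassium accumulation to the full model's tonic duration.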